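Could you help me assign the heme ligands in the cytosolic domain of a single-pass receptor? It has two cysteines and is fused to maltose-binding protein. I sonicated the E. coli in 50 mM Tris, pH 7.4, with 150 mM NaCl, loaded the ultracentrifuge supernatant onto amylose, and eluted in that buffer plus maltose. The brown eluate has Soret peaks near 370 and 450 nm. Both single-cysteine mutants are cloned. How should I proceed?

A hasty report would name both cysteines as ligands. Your split Soret band suggests two thiolates, but it does not identify the residues supplying them.

With receptor fragments extracted from membranes, there is a further concern: detergent can displace a ligand while heme remains bound. Those samples call for purification in Triton X-100 and a second detergent before assignment. Your domain came from the soluble fraction and never met detergent, so that comparison is unnecessary. Keep your buffer and read the spectra as usual.

Purify the wild type and both mutants together, and scan each against elution buffer. Compare band shapes, because a mutant that loses a ligand may stay brown. Collapse to a single peak at 370–385 nm would support a role for the mutated cysteine. Free hemin looks similar, so check that heme follows protein during gel filtration. Then add imidazole to a spare aliquot, where bands near 360 and 421 nm would support a remaining thiolate.

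Confirm thiolate ligation by electron paramagnetic resonance, and leave open whether the two ligands belong to one subunit.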